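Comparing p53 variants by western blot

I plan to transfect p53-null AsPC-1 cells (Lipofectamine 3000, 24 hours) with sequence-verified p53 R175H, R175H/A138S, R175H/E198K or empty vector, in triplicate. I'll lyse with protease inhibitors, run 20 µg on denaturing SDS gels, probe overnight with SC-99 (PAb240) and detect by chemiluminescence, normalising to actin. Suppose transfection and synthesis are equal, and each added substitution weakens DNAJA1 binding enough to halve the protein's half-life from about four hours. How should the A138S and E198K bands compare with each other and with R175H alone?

PAb240 is known as a mutant-conformation antibody, so it is worth asking whether an added substitution, particularly A138S in the same DNA-binding domain, could weaken detection and mimic protein loss. That would require the substitution either to alter the epitope or to keep it buried. PAb240 recognises a short linear sequence, RHSVV, at about residues 213–217. Residue 138 is some 75 positions away, and residues 175 and 198 also lie outside it. The antibody's conformational selectivity applies to native protein, as in immunoprecipitation, whereas SDS denaturation exposes the epitope in every variant. All three proteins should therefore be detected equally well, and band intensity will reflect abundance.

With equal synthesis, steady-state abundance is proportional to half-life, so shortening it from about four hours to two halves the amount of protein. Even allowing several hours for expression to begin, a 24-hour transfection covers roughly four or five half-lives of R175H and twice as many for the double mutants. That is close enough to steady state, although expression that is still rising would narrow the difference slightly.

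The A138S and E198K bands should be about equal to each other, each at roughly half the intensity of R175H alone after normalising to actin, using unsaturated exposures. All three will run at about 53 kDa, and the empty-vector lanes should show no p53 band.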